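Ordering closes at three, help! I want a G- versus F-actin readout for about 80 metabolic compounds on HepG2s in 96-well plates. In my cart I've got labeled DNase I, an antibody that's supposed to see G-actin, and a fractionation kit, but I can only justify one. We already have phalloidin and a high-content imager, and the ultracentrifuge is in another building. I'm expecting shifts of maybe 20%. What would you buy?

Buy the labeled DNase I, in a color that separates from your phalloidin. Together they give you a G/F staining ratio per cell on your imager. Fractionation is impractical for 80 compounds, and the antibody's monomer selectivity would need more validation.

Before ordering, check the quantity. At 9 µg/mL and 50 µL per well, you need about 45 µg per plate, so 1 mg comfortably covers a pilot and triplicates.

- Seed about 10,000 cells per well on collagen to limit clumping.
- Fix in 4% methanol-free formaldehyde for 15 minutes, permeabilize in 0.1% Triton for 5, and stain with both probes and Hoechst for 30.
- Measure cytoplasm only, because DNase I also binds DNA, and take each well's median ratio. Track cell count and area to flag toxicity and rounding.
- Scatter vehicle wells across each plate, and include 1 µM latrunculin B for 30 minutes as a positive control. Latrunculin can interfere with DNase I binding, so inspect both channels.

A 20% shift is plausible to detect, but run one control plate first. If vehicle wells vary by about 5%, three independent runs should do, while 10% calls for six or more. If DNase I proves too noisy, screen on phalloidin alone. You can confirm the best hits by fractionation with homemade buffers.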